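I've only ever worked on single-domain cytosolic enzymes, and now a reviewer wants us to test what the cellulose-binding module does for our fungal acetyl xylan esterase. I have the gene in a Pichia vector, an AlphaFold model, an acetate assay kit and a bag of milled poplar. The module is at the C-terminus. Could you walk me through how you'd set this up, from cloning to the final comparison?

I'd compare the full-length enzyme with a version lacking the module, on both soluble substrate and poplar. Use the model to cut a few residues into the low-confidence linker, keeping the catalytic domain's last helix and all its disulfides, since a tight cut may cost stability. If the linker is long and Ser/Thr-rich, also make a version ending just before the module. A leftover glycosylated linker can hinder activity on biomass, exaggerating the module's benefit, but some are neutral or helpful, so test both. Delete by inverse PCR, retaining the secretion signal and the same His tag.

Linearise, electroporate and screen about eight clones each. For an AOX1 vector, induce with 0.5% methanol daily for three days. Buffer-exchange the supernatant before nickel purification, then gel filter. Check by SDS-PAGE with and without Endo H, since Pichia glycosylates proteins and linkers often get clipped.

First compare activity on soluble acetylated xylan or p-nitrophenyl acetate, where similar rates show catalysis is intact. Then mix about 0.1 mg/mL enzyme with 1% Avicel for an hour at 4 °C, spin and measure unbound activity. Only the full-length enzyme should bind appreciably.

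Finally, shake washed poplar at 1% in 50 mM phosphate, pH 6, at 40 °C with equimolar enzymes, starting around 0.5 µM. Avoid acetate buffers and alkaline pretreatment, which strips acetyl groups. Measure acetate in triplicate at 0, 1, 4 and 24 hours against no-enzyme blanks, expressed relative to the total released by NaOH.

If the full-length enzyme beats the bare domain on poplar with unchanged soluble activity, that supports a targeting role for the module with its linker. Report any difference between the truncations separately. If release is low, add the same xylanase to all. If they match, try 0.2% solids, where binding matters more.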